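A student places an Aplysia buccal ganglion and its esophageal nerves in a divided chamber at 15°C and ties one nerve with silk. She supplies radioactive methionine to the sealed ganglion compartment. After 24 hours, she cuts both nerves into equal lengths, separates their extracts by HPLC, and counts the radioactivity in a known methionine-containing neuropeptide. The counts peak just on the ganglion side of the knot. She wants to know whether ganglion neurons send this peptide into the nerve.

These counts arise when cell bodies build labeled methionine into a precursor, process it into peptide, and ship it along their axons in vesicles. A tie stops the vesicles, so newly made peptide collects beside it.

**Question 1. When does a tied nerve need three days before it can be read, and is this such a case?**

The long wait applies when antibody staining is used to find the source of axons in this nerve in a living animal. Antibodies detect the peptide already stored on both sides of the knot, and buildup may not be visible. One then waits about 72 hours for the disconnected side to fade, probably through degeneration.

This student is counting radioactivity supplied only to the ganglion. The nerve began with none, so no old signal has to disappear. Her measurement depends on synthesis and fast transport, and a day is a reasonable interval.

**Question 2. How should she analyze the samples?**

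She should use the ordinary accumulation analysis. First, she checks the fluid from the nerve compartment for radioactivity to exclude a leak. Next, she confirms that the counted fraction elutes with the peptide standard and subtracts the counter background. She then divides each net count by the segment length and plots it against distance from the ganglion. Finally, she overlays the profile of the untied nerve. Blocked transport gives a peak before the knot that exceeds the matching control level, with little labeled peptide beyond it.

**Question 3. What may she conclude?**

If those checks pass, the peak means what it appears to mean: ganglion neurons make the peptide and export it into the nerve. She has no reason to extend the incubation. She cannot say whether gut neurons also contribute fibers, because their cell bodies were never offered the label.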